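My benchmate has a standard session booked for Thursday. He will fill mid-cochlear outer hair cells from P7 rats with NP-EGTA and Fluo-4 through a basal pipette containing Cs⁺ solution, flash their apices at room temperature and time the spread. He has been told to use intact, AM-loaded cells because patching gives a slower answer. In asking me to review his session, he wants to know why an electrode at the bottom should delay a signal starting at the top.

The mechanism is unsettled, but the effect is clear: in these cells, whole-cell loading makes apex-to-base spread about three times slower than in intact, AM-loaded cells. The pipette exchanges solutes with the cytosol, and buffers alter Ca²⁺ spread. One candidate is fresh chelator from the pipette holding back signals that approach it. Another is an overall change in buffering, or washout. Leaving cells intact avoids the exchange under either explanation. On Thursday he should incubate the explants with NP-EGTA AM and Fluo-4 AM and take his speeds from unpatched cells.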